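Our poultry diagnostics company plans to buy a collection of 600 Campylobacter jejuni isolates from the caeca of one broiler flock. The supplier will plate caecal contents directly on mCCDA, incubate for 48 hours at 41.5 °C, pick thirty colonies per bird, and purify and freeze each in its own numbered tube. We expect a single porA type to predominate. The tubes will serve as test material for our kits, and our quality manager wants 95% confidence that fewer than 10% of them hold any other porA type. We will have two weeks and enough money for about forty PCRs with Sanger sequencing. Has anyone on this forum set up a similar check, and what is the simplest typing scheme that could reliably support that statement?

Your claim concerns the 600 tubes, so the natural scheme is to sequence porA from a random sample and accept the collection only if all match. If 10% held another type, the chance of missing them in 29 tubes would be 0.9^29 = 0.047, just under the required 5%. Sampling without replacement makes this slightly conservative.

You might worry that thirty colonies from one bird are related. That would matter if you tested only a few birds, but drawing tubes at random from the whole collection keeps the calculation valid however the types cluster. Likewise, competition in the caecum or selection on mCCDA may favour certain strains, but that changes what enters the tubes without biasing your check of them.

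Could a tube hide a minority type beneath the dominant Sanger trace? That would be a real concern with sweeps or pooled cultures, but yours are purified single colonies. Nor is porA likely to change appreciably during brief subculture and freezing.

The collection could also meet the limit and still fail. With 1% other types, your chance of passing is 0.99^29 = 75%, and with 5% it is 0.95^29 = 23%. Testing forty would not let you excuse one mismatch, because at 10% the chance of seeing at most one is 0.9^40 + 40 × 0.1 × 0.9^39 = 0.08.

I would therefore draw 29 tube numbers by computer, run one porA PCR and Sanger read per tube, and compare the same region throughout. Keep the remaining reactions for repeats, and never replace an unreadable tube or count it as a match. If all 29 match, you can make the statement; otherwise, this check does not support it. I am confident that the scheme is valid and fits two weeks, and I expect a pass if the flock is nearly uniform.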